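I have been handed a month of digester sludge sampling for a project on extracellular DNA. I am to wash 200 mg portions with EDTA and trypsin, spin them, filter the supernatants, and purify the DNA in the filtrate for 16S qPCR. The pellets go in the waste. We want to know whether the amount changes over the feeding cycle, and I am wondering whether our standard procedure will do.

Sludge makes me think of separating cells before bead-beating. That matters when the target is intracellular DNA, because freshly added bacteria give less on average when the sample is lysed whole. Labs report differing gains, so for such a job I would first compare native 16S yields against washed, whole-lysed sludge.

Here, though, the pellets are discarded. My DNA is already in the filtrate and never gets bead-beaten, so there is no lysis yield to improve. I will wash, spin, filter and purify by our standard procedure.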